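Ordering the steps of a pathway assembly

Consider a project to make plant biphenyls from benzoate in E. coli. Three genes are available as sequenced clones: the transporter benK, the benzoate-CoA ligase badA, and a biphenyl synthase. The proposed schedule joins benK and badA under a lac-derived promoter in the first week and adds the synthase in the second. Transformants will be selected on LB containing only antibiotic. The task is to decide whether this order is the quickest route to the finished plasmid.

Join all three genes at once, or install the synthase first. Although the two-gene intermediate looks simpler, it may be unclonable. An uninduced promoter still makes some protein, and yeast extract can supply traces of benzoate derivatives. Transporter and ligase together can then lock the cell's small CoA pool into a thioester that E. coli cannot metabolize.

Biphenyl synthase frees that CoA using malonyl-CoA, which the host provides. Its slowness matters little, because it has only a trickle of substrate to handle. As a rule, inspect every intermediate, and place a consumer on any plasmid that unites uptake with activation. If a version without one fails repeatedly, redesign it instead of screening further.

Mutations that disable either upstream gene could also permit growth. Therefore, assay thioester formation in recovered clones, and check uptake by comparing growth against a transporter-free strain over a range of benzoate concentrations, with and without inducer.

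The support for this practice is qualitative, and CoA depletion remains an inference. Better recovery of the two-gene plasmid on defined medium than on LB would strengthen the explanation.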